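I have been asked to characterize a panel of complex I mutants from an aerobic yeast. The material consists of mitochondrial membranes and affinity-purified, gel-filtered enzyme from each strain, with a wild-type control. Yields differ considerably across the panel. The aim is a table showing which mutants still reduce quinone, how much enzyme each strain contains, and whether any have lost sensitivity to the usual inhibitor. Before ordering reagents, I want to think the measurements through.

My first question is what else could oxidize NADH. Yeasts such as Yarrowia have NDH2, an alternative dehydrogenase that reduces quinone despite piericidin A and can stay with complex I through nickel and size-exclusion columns. It could make a lifeless mutant look like a working, resistant one. Its level changes from batch to batch, so I cannot borrow a correction from wild type. Subtracting inhibited rates would hide any real resistance. I therefore need deamino-NADH (dNADH), a substrate for complex I that NDH2 virtually ignores.

I will begin with SDS-PAGE of every preparation, sending any unexpected band around 60 kDa for mass spectrometry. Native gels and enzyme-free blanks can both miss this contaminant.

My buffer will be 20 mM Tris-HCl at pH 7.5 with 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, held at 32 °C. Wells get 0.5 µg/mL purified enzyme and 200 µM decylubiquinone, and half also get 1 µM piericidin. I will initiate with 200 µM dNADH and repeat the layout with NADH. Uninhibitable activity seen with NADH alone will point to NDH2.

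From the straight portion of A340 minus A380, I get µmol/min/mg as |ΔA/min| divided by (4.81 mM⁻¹ cm⁻¹ × path in cm × enzyme in mg/mL).

My floor is the dNADH rate of inhibited wild type. Anything at that floor and unchanged by piericidin goes down as background. An inhibited rate well above it earns a titration to test resistance.

Content gets its own column. I will use 100 µM dNADH, 500 µM APAD⁺ and piericidin, adding alamethicin for membranes, and follow A400 minus A450 (3.16 mM⁻¹ cm⁻¹). I must not normalize background readings, because at 25% content they would swell fourfold and resemble residual function.

Finally, an inactive mutant might have a damaged N2 cluster, so I will leave mechanism open until we have spectroscopy or a structure.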